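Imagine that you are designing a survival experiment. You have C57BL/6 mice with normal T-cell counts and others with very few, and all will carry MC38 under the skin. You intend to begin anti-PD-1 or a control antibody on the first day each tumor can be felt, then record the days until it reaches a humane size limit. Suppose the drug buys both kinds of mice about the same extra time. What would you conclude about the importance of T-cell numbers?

You could conclude that early treatment works in both, and you should stop there. Think of an examination so easy that everyone passes. It tells you little about who could pass a harder one. A just-palpable MC38 tumor can be that easy examination, and recording survival does nothing to make it harder.

So how do you set a better one? Start with verified hosts. Give 200 µg of anti-Thy1.2 into the peritoneum, remove the thymus a week afterward, and wait six weeks. Expect circulating T cells below a fifth of the level in shams.

Next, try drug against isotype in intact animals at several tumor sizes, holding the site fixed. Include first palpation and 100–200 mm³. You must check this yourself, because those larger tumors respond in some laboratories and resist in others. Take the biggest responsive size into your host comparison. If the hosts separate repeatedly, you have your design. If they benefit alike, make the challenge harder.

What if even controls fail against advanced tumors? Now you add chemoradiotherapy. Put 100,000 cells under the thigh skin of new mice. When tumors reach 100–150 mm³, call that day zero and deliver 12 Gy locally, with cisplatin at 4 mg/kg. Follow with anti-PD-1 or isotype at 10 mg/kg on days two, five and eight, giving all drugs intraperitoneally. The first time, count blood T cells on either side of chemoradiotherapy, and proceed only if the antibody clearly helps shams.

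Here controls can benefit while severely lymphopenic mice do not. Those mice have too few PD-1-positive CD8 cells, although the ones in their tumors still function. We do not know whether chemoradiotherapy exposes that shortage or helps create it.

Keep the volume readings behind your survival times, and test host by treatment by time. Then report every setting, and if you needed chemoradiotherapy, make your claim only about blockade given after it.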